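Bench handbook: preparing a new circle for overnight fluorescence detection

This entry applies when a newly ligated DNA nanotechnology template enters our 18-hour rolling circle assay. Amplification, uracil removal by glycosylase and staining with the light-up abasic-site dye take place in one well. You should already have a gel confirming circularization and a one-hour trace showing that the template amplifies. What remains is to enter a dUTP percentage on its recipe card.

1. Judge mixes only at 18 hours. High dUTP fractions dominate the first 100 minutes or so, but those below roughly 2% finish brighter, so quick tests select wrongly.
2. Prepare 0, 0.5, 1, 2, 10 and 100% dUTP to bracket the likely optimum. Keep dUTP plus dTTP at 1 mM so only the ratio varies.
3. Record throughout to see any crossover, and subtract the 0% well to remove background.
4. Repeat the final leader and adjacent fractions before completing the card, because these guide values are not established for every circle.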